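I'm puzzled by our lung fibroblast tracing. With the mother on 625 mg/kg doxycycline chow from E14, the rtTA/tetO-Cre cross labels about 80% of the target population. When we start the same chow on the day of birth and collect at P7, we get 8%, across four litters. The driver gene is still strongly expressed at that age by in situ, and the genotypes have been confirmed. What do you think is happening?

Most likely the pups aren't getting enough doxycycline. It crosses the placenta well, but after birth they depend on milk, which probably delivers too little, and dams often eat little around delivery. In order, I would consider these causes:

1. The dose is too low. With protocol approval, give each pup one intraperitoneal injection of 100 mg/kg at P0, then keep the dam on your chow until P7. That is 10 µl per gram of a 10 mg/ml solution in sterile saline. Use fresh solution protected from light and a 30-gauge or finer needle, watch for leakage, and monitor weight. This labels cells throughout the week. If coverage stays poor, check technique, then pilot repeat doses, such as 25 to 50 mg/kg subcutaneously daily from P1 to P3. Injecting the dam would still depend on milk.
2. The window is too short. Slow drug accumulation followed by recombination and reporter buildup may leave recently labeled cells undetectable at P7. Stain for the reporter, or stop dosing at P7 and collect at P14.
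3. The rtTA or tetO-Cre transgene is less active postnatally. An in situ for the endogenous gene doesn't exclude this, especially with a randomly inserted driver.

One litter should distinguish them. Keep the dam on chow, inject half the pups, and measure lung Cre and rtTA mRNA about a day after injection in some, and labeling at P7 in the rest. Rescue by injection establishes delivery as the problem. Absent rtTA implicates the driver, while rtTA without Cre in injected pups suggests responder silencing, and either would favor a CreER line.

Starting chow at E18 may raise labeling too, but it would mark fetal cells, so avoid that if your claim concerns postnatal fibroblasts.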